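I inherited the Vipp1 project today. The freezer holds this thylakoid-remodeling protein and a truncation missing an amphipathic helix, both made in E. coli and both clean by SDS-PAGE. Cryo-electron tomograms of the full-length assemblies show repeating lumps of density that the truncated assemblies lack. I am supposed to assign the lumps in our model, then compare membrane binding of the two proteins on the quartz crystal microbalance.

My first impulse is to put the missing helix into the missing density. But anything the helix holds would repeat with it and disappear with it. Membrane-binding proteins can apparently bring host lipid through detergent, strong salt and two affinity columns, and our gels cannot exclude that. Above all, I need a lipid measurement on each construct.

First, I will inspect both proteins without added lipid for merged lumps or sheets of bilayer thickness, around 4–5 nm. At 1.2 nm³ per kDa, a 3 kDa helix explains only about 3.6 nm³ per copy, though limited resolution will blur its outline.

Second, I will extract each batch and plain buffer with chloroform and methanol. Mass spectrometry should cover phosphatidylethanolamine, phosphatidylglycerol, cardiolipin and any detergent we used, since that might cluster too.

Third, I will quantify phosphorus in the washed organic phase, keeping nucleotide and buffer phosphate out of the count. A lipid spike will give me recovery, and standards will give me a detection limit. From this I get r, the moles of phospholipid per mole of complex.

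Fourth, if there is lipid, I will wash the protein with CHAPS on the resin before cutting the tag, then dialyze and measure r again. I have not validated that wash for Vipp1, so I must confirm that the assemblies survive.

Fifth, I will freeze new grids. If intact assemblies lose the lumps and regain them with added lipid, I have a strong case for cargo. Fixed, helix-sized density with sensitive, negative assays would point to protein.

Finally, I will use the microbalance once r is low and matched, preferably below the number of binding sites. Preloaded full-length protein might bind weakly and make the truncation seem milder than it is. That is only a conjecture, so I will compare affinity before and after stripping.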